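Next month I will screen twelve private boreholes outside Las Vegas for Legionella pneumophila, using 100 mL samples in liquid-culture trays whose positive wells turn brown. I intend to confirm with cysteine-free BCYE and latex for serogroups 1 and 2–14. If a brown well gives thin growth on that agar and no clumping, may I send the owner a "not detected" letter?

Hold the letter and log the sample as presumptive. In Legiolert trays of groundwater from your area, some wells containing L. pneumophila give exactly those two results. Of samples that grow without cysteine, expect roughly two thirds to confirm.

Spin down 1 mL from a large positive well and run mip qPCR or MALDI-MS on that material, without isolating colonies. Neither depends on cysteine requirement or latex antigens. Report a detection if it confirms, and send "not detected" only after fluid from further positive wells also tests negative.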